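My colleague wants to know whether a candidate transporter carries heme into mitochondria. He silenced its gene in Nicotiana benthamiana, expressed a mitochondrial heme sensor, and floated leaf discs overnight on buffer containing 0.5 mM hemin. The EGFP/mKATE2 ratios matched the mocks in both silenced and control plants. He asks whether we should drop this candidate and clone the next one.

Leaf sensor ratios can stay flat in surfactant-free hemin, even in the cytosol, probably because uptake is poor. His experiment therefore cannot rule out the transporter.

He should first confirm that a day with 5-aminolevulinic acid (0.5–2 mM, dark) lowers the ratio by increasing heme synthesis, and that gabaculine (125–500 µM) does the reverse. Both shift heme in mitochondria, plastids and cytosol, but scarcely in nuclei. Experience varies among laboratories, so he should also test hemin against vehicle with a cytosolic sensor. Import becomes interpretable only once that sensor responds.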